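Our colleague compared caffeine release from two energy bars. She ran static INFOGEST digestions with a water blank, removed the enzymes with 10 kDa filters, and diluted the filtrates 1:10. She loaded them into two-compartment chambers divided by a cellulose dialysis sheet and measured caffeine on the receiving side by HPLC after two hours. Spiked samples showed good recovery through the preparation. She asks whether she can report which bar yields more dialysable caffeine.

She can, and her preparation needs no change.

A 10 kDa filtrate deserves scrutiny when it is going onto living Caco-2 monolayers. There, even at 1:10, it can lower electrical resistance and exaggerate transport while MTT viability appears normal. A 3 kDa filter is the better starting point for that work, although experience varies between laboratories and users should verify resistance on their own cells.

Her chambers, however, are divided by cellulose. The sheet has no cells or tight junctions for the filtrate to disturb, so that source of error is absent. The 10 kDa filter removes intact enzymes as intended, and her spikes already show that caffeine survives the preparation.

She should go ahead with the usual calculation. Subtract the blank from each receiving concentration, multiply by the receiving volume, and correct for dilution and the fraction of digest loaded. Then divide by the mass of bar digested and compare the bars across independent digestions. The result should be reported as dialysable caffeine at two hours under these conditions.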